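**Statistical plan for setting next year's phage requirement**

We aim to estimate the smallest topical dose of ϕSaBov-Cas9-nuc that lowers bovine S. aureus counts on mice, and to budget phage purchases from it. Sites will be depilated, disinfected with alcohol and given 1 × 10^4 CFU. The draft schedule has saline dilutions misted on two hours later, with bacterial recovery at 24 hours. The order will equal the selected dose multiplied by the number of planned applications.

All doses will instead be mixed into Dynarex hydrogel and applied by swab. Misted liquid leaves counts detectably no lower even at 500 particles per CFU, a dose that is effective in swabbed gel. A saline series could therefore yield no usable minimum and prompt a needlessly large order.

The highest dose will be 5 × 10^6 particles, corresponding to that ratio, followed by three fivefold dilutions whose effectiveness remains to be determined. Gel volume will be constant, and every level will have a matching non-targeting phage control in gel.

A pilot will compare the duration of surface moisture with the time to killing in broth. Should moisture run out first, we will try more gel or a non-absorbent dressing, without presuming that either helps, and then fix one procedure for all groups.

We will compare 24-hour log10 counts with controls from the highest dose downward, stopping at the first level without a significant reduction. Failure at the top dose will trigger checks of activity and delivery. Otherwise, we will base the order on the lowest passing dose, specified for swabbed gel only.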